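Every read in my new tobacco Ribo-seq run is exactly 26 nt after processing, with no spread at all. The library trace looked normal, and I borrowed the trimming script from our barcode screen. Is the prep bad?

Your prep is probably fine, and the borrowed script is almost certainly responsible. Nuclease digestion leaves a spread of lengths, and even a tight gel cut cannot give you exactly one. Barcode scripts often crop reads to a fixed length or keep only that length.

Search the script for settings such as cutadapt -l 26, matching -m 26 and -M 26, Trimmomatic CROP:26, or a string slice. Then compare read counts before and after processing. If most reads survived, they were cropped, whereas a large loss suggests a length filter.

Go back to the raw FASTQ and try this on the first million reads:

- Trim the 3′ adapter for your actual library kit with cutadapt, since the screen may have used a different one. Keep a broad range, such as 15 to 45 nt, and discard reads with no adapter, provided the reads are long enough to reach it.
- Handle any UMIs, random adapter bases or template-switching additions as the kit specifies. Extract UMIs before removing them, and allow for these extra bases in your length filter.
- Remove rRNA and tRNA reads, map the rest, and plot the lengths. Expect a spread of roughly 25 to 32 nt, usually peaking around 28 to 30, with most reads in coding sequences and clear three-nucleotide periodicity in the main lengths.

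Plot nuclear and chloroplast reads separately, because plastid footprints have a different size distribution. Tobacco's two subgenomes also cause plenty of multimapping, so a modest unique mapping rate need not mean a poor library.

If the raw reads are already 26 nt, ask the facility whether they trimmed them or ran only 26 cycles. Untrimmed files solve the first problem, and resequencing the same library with at least 50 cycles solves the second.

Once the test looks right, reprocess everything and recalculate the P-site offsets, as anything derived from the 26 nt output needs redoing.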